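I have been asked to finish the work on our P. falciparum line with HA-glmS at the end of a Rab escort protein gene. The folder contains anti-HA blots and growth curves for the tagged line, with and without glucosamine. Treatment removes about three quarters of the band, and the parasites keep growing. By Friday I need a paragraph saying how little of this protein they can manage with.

First I need to measure the protein in the unedited parent. Inserting the cassette can itself shift expression, and anti-HA cannot show this because the parent has no tag. I will blot stage-matched parent and tagged cultures, each with and without glucosamine, using an antibody against the native protein. After normalising to loading, I will multiply the baseline (untreated tagged/untreated parent) by the fraction remaining (treated tagged/untreated tagged). If the baseline were fourfold, my remaining quarter would be a full wild-type supply. I will compare growth with the parent too before writing anything.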